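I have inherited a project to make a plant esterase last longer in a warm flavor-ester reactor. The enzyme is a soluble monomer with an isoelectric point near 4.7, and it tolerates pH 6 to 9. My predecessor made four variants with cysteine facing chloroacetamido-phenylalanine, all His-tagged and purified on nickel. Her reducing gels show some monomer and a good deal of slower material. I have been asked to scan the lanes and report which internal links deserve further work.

Slow bands like these can appear when the electrophile on one chain reacts with another chain. Poor placement could allow that, but tagging and nickel purification can also give oligomers at good sites. Perhaps tag histidines react, or perhaps the resin crowds the chains together. Either way, scanning these lanes might lead me to discard a sound design.

I need untagged protein first, so I will put a TAA stop before each tag. The cation exchange used for myoglobin at pH 6 would not suit this acidic enzyme. I will try Q Sepharose in low salt near pH 6.5, elute with a salt gradient, and exclude truncated products. Then I will incubate overnight near pH 8.5 and return the samples to neutral buffer.

Only then will I score bands against the parent, look for the 36 Da loss, and test the monomer's melting temperature and esterase activity.

The precaution rests on limited experience with myoglobin and may not transfer. I will take one variant through both routes to find out.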